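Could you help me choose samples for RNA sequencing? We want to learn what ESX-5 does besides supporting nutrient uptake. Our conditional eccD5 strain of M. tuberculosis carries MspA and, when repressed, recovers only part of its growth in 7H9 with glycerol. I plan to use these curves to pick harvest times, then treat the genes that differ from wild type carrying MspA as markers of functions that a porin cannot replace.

The usual approach assigns whatever defect remains in 7H9 to functions unrelated to uptake, but the broth may be causing that defect. Its zinc and its copper can each inhibit a porin-bearing knockdown, even unrepressed, while sparing wild type with MspA. Your gene list could largely describe metal stress.

Repeat the curves before sequencing. Assemble the base yourself without copper, zinc, iron, albumin or Tween, and supply 0.5% glycerol and 0.01% tyloxapol. A copper-free broth that retains zinc will not do. Iron is tolerated, so return 40 mg/L ferric ammonium citrate if you need more biomass.

Pre-deplete for three days with 100 ng/mL anhydrotetracycline, wash, seed at OD600 0.01 and redose weekly. Include unrepressed, empty-vector and glycerol-free controls with identical antibiotics. Choose harvest times from these curves once the unrepressed porin strain keeps pace with its vector control, and verify EccD5 depletion and retention of the lipid PDIM.

This sensitivity is known from only one strain, so add each metal back singly to see whether it explains your residual defect.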